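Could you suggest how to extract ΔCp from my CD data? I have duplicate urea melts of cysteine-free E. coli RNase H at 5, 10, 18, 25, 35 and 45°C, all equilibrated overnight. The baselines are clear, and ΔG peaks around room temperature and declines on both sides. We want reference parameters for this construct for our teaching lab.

Use all six temperatures. Cold melts bias ΔCp downward when apparent ΔG flattens out, as happens below 15°C in the wild type. That behavior requires a cysteine your construct lacks, so the ordinary analysis applies.

Fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] in kelvin, with Ts the temperature of peak stability and ΔHs the enthalpy at that peak. Look over the residuals as usual, and bootstrap within temperatures for an interval. Your 5 and 10°C melts are especially valuable because they pin down the curvature.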